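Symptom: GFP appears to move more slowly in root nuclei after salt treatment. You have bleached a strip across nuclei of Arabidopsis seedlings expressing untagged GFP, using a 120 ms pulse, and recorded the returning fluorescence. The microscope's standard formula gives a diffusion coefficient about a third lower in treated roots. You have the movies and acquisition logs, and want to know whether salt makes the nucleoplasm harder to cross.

The 120 ms pulse is long enough for fast GFP to move through the strip while any slow molecules stay and bleach deeply. A slow pool of a few percent could therefore lower the fitted coefficient, D, with the fast D unchanged. Treating the pulse as instantaneous lowers it too. Labs disagree on whether free GFP has such a pool, so test your roots.

1. Simulate diffusion within each sealed nuclear outline, including the logged pulse and imaging delay. Adjust the bleaching rate to match the first post-bleach profile, and normalise like the data.
2. Fit one component in each condition. Average residuals across nuclei and inspect the earliest frames.
3. Refit with two initially uniform pools, including the tail. Start near 50 and 1 µm²/s with 5% slow, then vary these guesses.
4. Retain the slow pool only where it removes a reproducible mismatch.
5. Compare fast D and slow fraction separately, resampling independent experiments for confidence intervals.

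Only a lower fast D supports a general slowing of GFP.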